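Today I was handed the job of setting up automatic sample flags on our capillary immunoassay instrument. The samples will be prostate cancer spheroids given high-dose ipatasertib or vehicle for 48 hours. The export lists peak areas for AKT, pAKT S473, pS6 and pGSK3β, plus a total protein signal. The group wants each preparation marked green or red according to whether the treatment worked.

My first thought is to flag any change in the AKT peak as a bad preparation. But ipatasertib competes with ATP, and prolonged exposure to that class can reduce AKT abundance. Measuring it in capillaries changes none of that biology, so I could end up marking well-inhibited spheroids red.

I will use total protein to assess loading and calculate each fold change as (peak/total protein in treated spheroids) divided by (peak/total protein in vehicle). Green will mean comparable loading and lower pS6, backed by lower pGSK3β. AKT may drop or hold steady without affecting the flag. I don't know whether it drops in these spheroids, and there is no general magnitude to borrow.

That calls for roughly three independent pilot preparations at our dose and duration, with viability measured too. They will also tell me which way pAKT moves, since its usual increase is not universal. I will report it separately, because a shrinking AKT peak inflates pAKT/AKT.

Before real samples arrive, I will lock cutoffs that turn treated pilots green and vehicle-only comparisons red.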